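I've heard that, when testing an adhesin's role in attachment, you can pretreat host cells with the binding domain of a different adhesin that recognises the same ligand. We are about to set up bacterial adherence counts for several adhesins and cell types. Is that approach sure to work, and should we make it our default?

For FnBPB on healthy human corneocytes, yes, it works, as established with a ClfB-deficient S. aureus strain expressing FnBPB from a multicopy plasmid. There, 6 µM ClfB N2N3 reduces adherence. FnBPB's own domain has no detectable blocking effect and reportedly yields clumps, so the customary test would miss a real interaction.

With native expression, other adhesins or other cells, the outcome is unknown, and one side-by-side run should guide you. Divide a single donor's cells among no treatment, the adhesin's own domain, the ligand-sharing domain and a nonbinding domain, with each protein at 6 µM. Use bacteria that lack the adhesin supplying your alternative blocker, or you may simply block that adhesin. Include an adhesin-negative strain, count blind and note aggregates.

Compare everything with the untreated cells. Retain the own domain wherever it lowers counts without clumps and the control has no effect. Elsewhere, regard its result as inconclusive, and adopt the alternative in each system where it inhibits and the control does not.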